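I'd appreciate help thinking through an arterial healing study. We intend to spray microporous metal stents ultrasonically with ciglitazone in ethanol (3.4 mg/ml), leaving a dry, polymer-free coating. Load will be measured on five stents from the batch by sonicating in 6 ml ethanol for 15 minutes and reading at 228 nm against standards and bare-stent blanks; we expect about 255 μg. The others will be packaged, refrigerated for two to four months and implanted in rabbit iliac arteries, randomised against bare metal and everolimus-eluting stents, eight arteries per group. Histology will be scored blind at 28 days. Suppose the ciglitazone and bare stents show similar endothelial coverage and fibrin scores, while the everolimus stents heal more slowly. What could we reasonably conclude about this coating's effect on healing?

A ciglitazone molecule first dries onto the metal or into a pore, then waits for months in the cold. Since load is measured on separate stents, degradation during that wait could go unnoticed. However, most of the drug would have to disappear to make these effectively bare stents, and a dry, packaged, refrigerated small molecule of this kind has little opportunity to react. Some crystallisation is possible, but wholesale loss is unlikely.

At implantation, the molecule meets blood and friction. Some coating will be lost, although poor water solubility and the pores favour retention during a brief passage. Once against the wall, the lipophilic drug can enter tissue, probably mostly over days to a few weeks. Endothelial cells arriving late may therefore encounter little of it. That is part of how a polymer-free coating performs, so it does not invalidate a test of the coating.

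By day 28, bare rabbit iliac stents are often largely covered, so a brief early delay could have been made up. The slower everolimus group nevertheless shows that the model and scoring can detect a persistent healing defect.

The reasonable conclusion is that this coating, as prepared and stored, caused no detectable impairment of endothelial coverage or fibrin clearance at 28 days relative to bare metal, and allowed better healing than the everolimus stent. Eight arteries per group cannot exclude small differences, and the result does not establish protection against restenosis or the safety of sustained ciglitazone exposure.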